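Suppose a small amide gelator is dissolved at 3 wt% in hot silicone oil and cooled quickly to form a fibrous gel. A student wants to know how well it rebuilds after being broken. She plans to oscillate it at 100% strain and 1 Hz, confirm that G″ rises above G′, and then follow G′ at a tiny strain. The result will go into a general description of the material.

Making a gel flow is not the same as testing it severely. This kind of gel can heal almost completely after 100% strain, far past its crossover, yet regain only about a tenth of its measured G′ after prolonged shear at 700%.

Begin with an amplitude sweep to find a linear probe strain, usually 0.01–0.1%. Run fresh duplicates at 100% and at a severe strain, for which 700% is a reasonable first try. You might start with three cycles of 10 minutes of breaking and 50 minutes of probing at 1 Hz, keeping the timings and probe strain identical throughout. Calculate recovery as 100 × recovered G′ / initial G′, since dividing by the previous cycle conceals cumulative loss.

One suspicion is that gentle flow spares network contacts that harsher flow destroys, though slip, edge fracture or escaping sample could also lower the reading. Watch the edge, repeat any much poorer result with roughened plates, and blame the gel only if the loss persists with the edge intact.

The student should run both amplitudes and report each recovery with its strain and timings.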